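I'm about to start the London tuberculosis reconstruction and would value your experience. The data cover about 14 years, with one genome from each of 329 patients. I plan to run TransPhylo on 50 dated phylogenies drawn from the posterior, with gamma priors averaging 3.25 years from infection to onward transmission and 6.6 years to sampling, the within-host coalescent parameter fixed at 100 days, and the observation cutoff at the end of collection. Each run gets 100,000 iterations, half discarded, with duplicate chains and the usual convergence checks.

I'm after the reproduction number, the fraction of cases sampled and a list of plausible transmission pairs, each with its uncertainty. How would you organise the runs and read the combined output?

Fixing the within-host parameter could matter because it governs how far lineage splits precede transmission. However, 100 days is about 0.27 years, less than a tenth of your mean generation time, and corresponds to only roughly 0.1 substitutions per lineage in tuberculosis. The true value would need to approach years across many patients to reshape the reconstruction. A severalfold error might move borderline pairs, but should be small beside the phylogenetic uncertainty. Fixing it is reasonable, particularly as one genome per patient says little about it.

The timing distributions have more leverage, since a 6.6-year sampling delay is substantial within a 14-year window. Your finite cutoff accounts for recent infections not yet being sampled, although estimates remain conditional on those distributions. I would rerun a handful of trees with shorter delays, and with within-host values of 30 and 365 days, to report that dependence.

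I would go ahead with two independently seeded chains per tree, using the same date scale and placing the cutoff just after the last sample. Assess convergence within each tree, aiming for effective sample sizes above about 200 and extending runs where needed. Different trees can legitimately disagree. After burn-in, pool equal numbers of draws from all fifty and take medians and 95% credible intervals from that mixture, rather than averaging interval limits.

Calculate the reproduction number for each draw as off.r × off.p/(1 − off.p), which is simply off.r when off.p is 0.5. Report pi as the probability of eventual sampling, separately from the sampled share of hosts in the reconstructed trees. For each directed pair, report the fraction of all pooled draws containing that direct link, counting absences as zero. List those above 0.5 with their reverse-direction support and the probability of an unsampled infector. Expect a fairly short list, because slowly evolving genomes often leave several plausible sources.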